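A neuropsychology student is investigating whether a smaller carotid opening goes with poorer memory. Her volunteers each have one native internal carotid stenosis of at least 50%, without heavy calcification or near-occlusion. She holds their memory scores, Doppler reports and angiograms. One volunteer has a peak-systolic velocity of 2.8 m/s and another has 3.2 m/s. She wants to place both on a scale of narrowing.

**1. What must she measure before calling the second artery tighter?**

She needs total lesion length, taken in diastole in the view where the entire narrowing appears longest. From about 7 mm, longer lesions show faster jets at equal area, although resistance arguments predict the reverse. Velocity alone would mix length into her severity scale.

**2. If the lesions are 10 mm and 24 mm long respectively, which opening is smaller?

The first is probably smaller. Peak-systolic velocity follows approximately PSV = 0.31 × L/A + 2.02, with length L in mm and area A in mm². Thus A = 0.31 × L/(PSV − 2.02), giving about 4 and 6 mm². The calculation needs a velocity comfortably above 2.02 m/s.

**3. How far can she trust that ordering?

It is provisional, because individual estimates are rough and laboratories disagree about the length effect. She should refit against areas from angiographic densitometry, then confirm in held-out volunteers that the model outperforms velocity alone and that its errors are unrelated to length.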